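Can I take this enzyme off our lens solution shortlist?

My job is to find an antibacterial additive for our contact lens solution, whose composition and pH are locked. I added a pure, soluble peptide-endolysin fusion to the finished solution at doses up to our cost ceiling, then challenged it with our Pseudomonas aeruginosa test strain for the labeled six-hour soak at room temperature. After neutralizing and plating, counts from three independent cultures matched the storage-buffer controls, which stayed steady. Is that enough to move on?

Yes, drop it for this product.

A negative result with these fusions deserves suspicion when the assay liquid was picked for convenience and the result is used to judge the protein in general. An enzyme can do nothing in Tris at pH 7.4 yet kill in HEPES or at a slightly higher pH. In an open-ended screen, you would vary buffer, pH and exposure time together before rejecting it.

Your assay liquid, however, is the finished product, and its composition is locked. You also used the real soak time and temperature and covered the affordable doses. There is no gap between test conditions and use conditions in which useful activity could be hiding. Finding that it kills in some other buffer would leave your decision unchanged.

Calculate log10(control CFU/treated CFU) for each dose and culture as usual. Record that there was no detectable killing of this strain in this formulation after six hours at room temperature, and list the doses. Keep the conclusion specific to that use, and start on the next additive.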